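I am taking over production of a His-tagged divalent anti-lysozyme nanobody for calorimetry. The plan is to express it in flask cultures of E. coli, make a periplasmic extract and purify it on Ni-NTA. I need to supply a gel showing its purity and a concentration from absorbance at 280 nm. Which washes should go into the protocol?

The concentration will feed straight into the binding stoichiometry, so I should think about anything that absorbs light without showing on a gel. The case I remember is nanobody secreted by methanol-induced Pichia. That material can leave Ni-NTA yellow despite an imidazole wash and a clean lane, and the pigment may push up the 280 nm reading. The fix there is 20 column volumes of 1% lauryldimethylamine N-oxide on the resin, then 30 without it.

My protein comes from an E. coli periplasmic extract. It will never meet a Pichia culture, so it cannot bring that culture's pigment along. Sharing a protein format and a resin gives me no reason to add detergent, and I would then have its carryover to consider in the calorimeter.

The ordinary protocol is right. I'll load the clarified extract, wash with 20 mM imidazole, elute with 300 mM and run the gel. After dialysis into calorimetry buffer, I'll read the absorbance against the dialysate and calculate concentration from the extinction coefficient.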